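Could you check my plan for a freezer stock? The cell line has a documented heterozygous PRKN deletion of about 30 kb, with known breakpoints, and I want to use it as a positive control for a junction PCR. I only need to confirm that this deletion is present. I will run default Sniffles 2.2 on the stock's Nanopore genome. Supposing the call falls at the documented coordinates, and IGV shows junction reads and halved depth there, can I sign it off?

You are asking about the presence of one variant whose breakpoints you already know. A call at those positions, supported by the reads, settles that question.

Default Sniffles becomes a concern when someone draws a conclusion from what it leaves out. Its coverage filter can remove a large PRKN deletion while a smaller one on the other allele is reported, so that a person with two damaged copies is classed as a carrier. Establishing a complete genotype therefore takes a second run with relaxed coverage settings and a depth review across the gene. Your control needs only to contain the junction that the primers amplify, and a missed variant on the other allele would not take that away.

Run the defaults as you intend. Compare the two breakpoints with the line's documentation, and save the IGV view showing the crossing reads and the drop in coverage. If they agree as you describe, record the 30 kb deletion as confirmed and release the stock for the PCR, with no further calling or mapping.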